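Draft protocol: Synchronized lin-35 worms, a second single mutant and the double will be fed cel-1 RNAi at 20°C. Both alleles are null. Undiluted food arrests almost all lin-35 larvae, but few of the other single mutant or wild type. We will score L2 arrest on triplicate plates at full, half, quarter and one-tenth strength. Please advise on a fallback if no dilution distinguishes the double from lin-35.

Comments: Residual gene activity often clouds enhancement tests, but null alleles remove that objection.

The weak point is the large first cut in a treatment that succeeds only in susceptible animals. If an effect needs some minimum exposure, and full strength supplies little more, even a mild dilution abolishes it.

Knockdown of cel-1 probably stands in that relation to arrest. All three dilutions could fall below the useful range, and the genes might wrongly be assigned to one pathway. A 2:1 mixture of RNAi culture and vector can already reduce lin-35 arrest to about 5%. This figure is not well replicated, so locate the window locally, preferably as the first experiment.

1. Match the densities of the RNAi and vector cultures.
2. Test lin-35 on 100%, 85%, 75%, 67% and 50% RNAi culture by volume. Go lower only if arrest remains high.
3. Select the strongest mixture giving roughly 5–20% arrest. A baseline near the floor is sufficient to reveal an increase.
4. If arrest plunges between two mixtures, test between them or try the weaker one on the double.
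5. Compare the double with both singles on one plate batch, including vector-only plates for each.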